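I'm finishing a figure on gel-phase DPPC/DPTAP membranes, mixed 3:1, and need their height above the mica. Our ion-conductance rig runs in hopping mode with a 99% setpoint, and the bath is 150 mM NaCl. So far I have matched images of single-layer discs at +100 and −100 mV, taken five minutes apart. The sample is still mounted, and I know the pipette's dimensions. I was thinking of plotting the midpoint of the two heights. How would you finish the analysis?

I would get an atomic force microscopy height at about 100 pN for the figure. Your midpoint retains a charge error: pipette standoff reaches a maximum near neutrality and drops on both sides, so strongly negative mica looks too deep even with both polarities combined.

While the sample is mounted, you can also obtain a corrected estimate.

1. Take repeated approach curves on exposed mica, rapidly alternating the biases.
2. Model your pipette with axisymmetric Poisson–Nernst–Planck equations over ±50 mC/m² to get standoff d(σ, V). Choose the σ_mica that reproduces your measured standoff difference.
3. Level, align and subtract your images to find Δh = h(−100) − h(+100) in nm. This tracks charge almost linearly, giving σ_disc ≈ σ_mica + 5.8 Δh in mC/m².
4. Compute t = h(V) − d(σ_disc, V) + d(σ_mica, V), and show both raw heights too.

Hopping mode should behave like continuous feedback, but that is untested, so check the estimate independently. If you find stacked discs, the step between their identically charged tops gives a thickness without correction.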